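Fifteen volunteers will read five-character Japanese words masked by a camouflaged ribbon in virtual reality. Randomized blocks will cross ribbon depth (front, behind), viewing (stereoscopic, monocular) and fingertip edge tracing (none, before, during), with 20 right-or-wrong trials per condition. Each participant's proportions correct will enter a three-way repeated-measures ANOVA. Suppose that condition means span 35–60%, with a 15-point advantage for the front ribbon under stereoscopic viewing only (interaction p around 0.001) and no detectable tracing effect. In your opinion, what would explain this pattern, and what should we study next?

Let's draw the letter fragments and ask who owns their cut edges. When disparity puts the ribbon in front, those edges belong to the ribbon, so we can perceive the strokes as continuing underneath. When it lies behind, the edges belong to the letters, which look like separate pieces. With one eye, a camouflaged ribbon gives us little evidence of depth order, so the two arrangements should look much alike.

Could analysing right-or-wrong data by ANOVA have manufactured the interaction? We would worry near floor or ceiling, where variances shrink and the scale compresses. Here, 20 trials give a binomial standard deviation of about 10.7 points at 35% and 11.2 at 50%, and proportions are almost linear in log odds across our range. That is far too little distortion to plausibly explain a 15-point selective advantage at p around 0.001. A logistic mixed model should agree.

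We should also ask how much the tracing result excludes. Fifteen people could conceal a benefit of a few points, but probably not one as large as the stereoscopic effect.

Our best explanation is therefore amodal completion: stereoscopic depth identifies the ribbon as an occluder and helps us join the fragments, while this form of tracing adds little. Next, we could vary disparity from zero to clearly visible, collecting depth-order judgments alongside reading accuracy, and cross that with agreeing or conflicting touch. Reading should improve as the ribbon is more reliably seen in front. If touch shifts judged depth when disparity is weak, yet leaves reading unchanged, we would have evidence that it informs depth judgments without driving completion.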